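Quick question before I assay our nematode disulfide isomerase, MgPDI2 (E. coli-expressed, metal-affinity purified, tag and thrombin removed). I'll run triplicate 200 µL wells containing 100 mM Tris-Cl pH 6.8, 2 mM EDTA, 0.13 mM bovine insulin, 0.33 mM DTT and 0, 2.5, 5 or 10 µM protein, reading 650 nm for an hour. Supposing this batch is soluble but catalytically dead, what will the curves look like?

The turbidity comes from insulin B chain aggregating after the interchain disulfides are reduced, and DTT can do that without any enzyme. To mislead you, though, that reaction would have to be fast or rise with added protein. At 0.33 mM DTT and pH 6.8, very little is in the reactive thiolate form, so reduction is slow and precipitation follows a long lag. Every well also contains the same DTT, so your zero-protein wells measure this background directly.

The preparation could also carry some E. coli thioredoxin or DsbC, which would give a dose-dependent signal. That would take a sizeable contaminant, roughly a few percent of your top dose, which is unlikely in a clean affinity-purified batch. Inactive protein might retain some chaperone activity and delay aggregation, but with at least a thirteenfold excess of insulin, that should at most slightly flatten an already small background.

With a dead batch, expect the 2.5, 5 and 10 µM curves to lie essentially on top of the zero-protein curve. They should stay near baseline for most or all of the hour, perhaps with a small shared rise towards the end, roughly after 40 to 60 minutes. You should not see the progressively shorter lag and steeper rise that increasing amounts of active enzyme produce. The assay is fine as planned, and a well of thioredoxin or known active PDI would confirm that flat curves reflect your protein and that the reagents work.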